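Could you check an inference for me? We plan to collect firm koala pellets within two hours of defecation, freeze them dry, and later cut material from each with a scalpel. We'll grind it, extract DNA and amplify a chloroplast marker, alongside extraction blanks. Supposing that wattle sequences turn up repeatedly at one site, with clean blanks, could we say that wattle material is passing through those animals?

Freezing a pellet and then cutting it resembles a procedure that goes badly when the target is a scant outer layer. In koala SNP genotyping it loses most loci, probably because the blade collects few host cells and plenty of plant matter. For that purpose, one shakes the fresh pellet in lysis buffer and freezes only the wash.

That difficulty needs the target to be confined to the surface. Your marker belongs to the plants, whose fragments make up the body of the pellet, so the blade collects exactly what you want.

Go ahead with freezing, cutting and grinding, taking material from the interior so that wattle pollen or litter stuck to the outside can't mislead you. Repeated detections with clean blanks would support wattle being ingested, though they wouldn't tell you how much of it the koalas eat.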